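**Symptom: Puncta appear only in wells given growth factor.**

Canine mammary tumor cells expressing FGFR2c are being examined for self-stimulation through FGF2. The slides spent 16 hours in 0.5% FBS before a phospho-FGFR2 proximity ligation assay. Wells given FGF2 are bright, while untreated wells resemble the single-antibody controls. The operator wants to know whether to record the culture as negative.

**Possible cause:** Starvation can suppress the cells' own FGF2, concealing autocrine activation even though added ligand still works.

**Remedy:** Rerun the assay in 10% FBS, keeping 0.5% FBS wells alongside. Stain untreated wells for FGF2 in both media, and confirm that 300 nM infigratinib for 30 minutes reduces basal puncta. If starvation lowers both ligand and puncta, suspect an interrupted loop and verify the source by FGF2 knockdown.

**Caution:** Support comes from limited endometrial cancer work, and findings differ between labs. Some FGF loops survive without serum, so check ligand in your own culture.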